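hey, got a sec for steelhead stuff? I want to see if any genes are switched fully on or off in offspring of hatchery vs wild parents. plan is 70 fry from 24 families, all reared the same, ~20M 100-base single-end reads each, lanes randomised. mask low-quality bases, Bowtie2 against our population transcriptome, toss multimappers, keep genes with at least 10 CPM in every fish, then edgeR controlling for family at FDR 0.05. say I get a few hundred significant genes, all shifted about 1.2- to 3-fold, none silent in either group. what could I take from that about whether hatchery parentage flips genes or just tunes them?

edgeR only tests the genes that survive your filter. At 20M reads, 10 CPM is roughly 100–200 reads, depending on how many map uniquely, and you're requiring that in every one of the 70 fish. A gene that's on in wild offspring and off in hatchery offspring would have close to zero reads in one group, so it gets thrown out before testing. Even one fish below the threshold is enough to remove it.

Losing some weakly expressed genes usually matters little, but this rule removes exactly the pattern you're looking for. A gene going from 500 CPM to zero would vanish too. So "none silent in either group" is guaranteed by the pipeline, whatever the biology. You could say that hatchery parentage is associated with modest shifts in a few hundred consistently expressed genes, but you couldn't say anything about whether it flips others.

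Luckily, the fix needs no extra sequencing. Go back to the unfiltered counts and keep genes with about 1 CPM in at least as many samples as your smaller group contains, or a bit fewer, regardless of which group they come from. edgeR's filterByExpr does much the same when you give it the groups. I'd sum counts within each family first and use the 24 families as replicates, since family is nested within parentage and can't simply be added as a fixed effect alongside it.

Then define a switch in advance, say above 5 CPM in most families of one group and below 0.1 CPM in nearly all of the other. Make sure the transcriptome includes transcripts from both groups, and check any candidates by RT-qPCR, because sequence differences or discarded multimappers can make a gene look silent. If that search finds nothing, you'd have fair evidence for tuning among the genes you can measure in these fry.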